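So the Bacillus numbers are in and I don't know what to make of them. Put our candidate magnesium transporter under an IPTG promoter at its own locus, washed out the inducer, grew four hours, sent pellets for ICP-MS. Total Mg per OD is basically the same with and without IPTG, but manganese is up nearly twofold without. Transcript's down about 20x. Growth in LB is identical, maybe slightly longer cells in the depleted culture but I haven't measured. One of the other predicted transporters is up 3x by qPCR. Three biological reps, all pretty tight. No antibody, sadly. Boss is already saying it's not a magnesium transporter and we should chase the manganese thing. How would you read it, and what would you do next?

I wouldn't rule out magnesium. Bacillus has several uptake routes and LB supplies plenty, so unchanged total Mg is unsurprising, and the other transporter's threefold rise suggests compensation. It might also be importing the extra manganese. Your protein could also outlast its transcript. And if IPTG doesn't restore native expression, both cultures could be low in Mg despite growing well. Check by comparing their Mg and transcript levels with the unmodified parent's. Manganese export remains possible, but unproven.

Next, deplete for longer, diluting to keep cultures exponential, and compare growth with and without IPTG in defined medium from about 10 µM to 5 mM Mg. Repeat with the upregulated transporter deleted. A defect rescued by magnesium supports your idea.

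Run a manganese titration alongside for your boss, since losing an exporter should cause sensitivity. Include the parent throughout, with and without IPTG, measure cell lengths, and normalise ICP-MS to protein or sulfur, because shape affects OD. If still ambiguous, test complementation of a magnesium-uptake-deficient Salmonella strain.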